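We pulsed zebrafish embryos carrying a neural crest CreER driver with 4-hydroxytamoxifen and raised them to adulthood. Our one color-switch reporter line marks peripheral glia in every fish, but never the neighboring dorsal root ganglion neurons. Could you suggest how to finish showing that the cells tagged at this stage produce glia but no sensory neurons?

First show that your reporter can light up adult sensory neurons. An insertion that is inactive in them would give glia-only labeling in every fish, even if both types had recombined. Cross it to a Cre line known to capture those neurons, and image at the same adult age. If they stay dark, their absence tells you nothing about fate. Also repeat your original pulse, with the same driver, dose and stage, using a reporter inserted elsewhere. Claim restriction only if neurons remain unlabeled with a reporter proven to display them.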